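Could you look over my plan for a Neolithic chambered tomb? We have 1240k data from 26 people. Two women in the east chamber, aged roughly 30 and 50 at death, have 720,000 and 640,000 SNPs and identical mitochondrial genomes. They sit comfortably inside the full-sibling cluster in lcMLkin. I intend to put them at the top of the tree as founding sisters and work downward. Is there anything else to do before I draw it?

Yes, check that they are not mother and daughter. Even at your coverage, lcMLkin can overstate the unshared genome fraction, k0, enough to cluster such a pair with siblings. Nobody knows how often, so make the following routine.

Impute each woman separately with GLIMPSE, run ancIBD, and plot the number of segments above 12 cM against their summed length, alongside your other pairs. Mother and daughter share almost everything in a few long segments. Sisters share around three quarters, more fragmented.

Then trace their pseudo-haploid mismatch rate along each chromosome. With unrelated tomb pairs averaging b, a steady 0.75b means mother and daughter, while long runs at 0.5b, 0.75b and b mean sisters. Widen 1 Mb windows until sqrt(p(1−p)/n) falls well below 0.25b, where p is the window's rate and n its SNP count. Use secure pairs with similar coverage as references.

Trust two agreeing checks over k0, and otherwise leave the type unresolved. If one woman is the mother, identify her through their other relatives, since she could be the one who died at 30.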